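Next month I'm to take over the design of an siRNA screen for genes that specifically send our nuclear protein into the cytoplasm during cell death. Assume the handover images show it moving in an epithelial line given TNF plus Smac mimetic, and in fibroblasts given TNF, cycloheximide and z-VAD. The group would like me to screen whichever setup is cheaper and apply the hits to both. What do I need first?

I need to know where release is selective. Similar pictures could hide our protein leaving alone in one setup and with its relatives in the other, so I can't assume hits will transfer. Cells and cocktail also change together here. I'll run vehicle and both cocktails within each line, imaging our protein and a nuclear paralog with matched labels and times before rupture. Vehicle will tell me where each starts. Then I'll screen a setup in which ours moves and the paralog stays nuclear, and attach the hits to those cells and that treatment.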